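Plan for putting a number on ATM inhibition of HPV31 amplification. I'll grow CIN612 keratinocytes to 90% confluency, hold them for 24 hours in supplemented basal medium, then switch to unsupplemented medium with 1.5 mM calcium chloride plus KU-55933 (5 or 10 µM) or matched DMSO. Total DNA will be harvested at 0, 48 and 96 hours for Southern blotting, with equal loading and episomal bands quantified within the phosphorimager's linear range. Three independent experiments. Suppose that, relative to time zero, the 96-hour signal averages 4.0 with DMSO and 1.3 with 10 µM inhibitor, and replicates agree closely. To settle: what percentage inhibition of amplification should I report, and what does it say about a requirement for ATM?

The denominator matters here, because the time-zero signal represents episomes that were present before amplification began. DMSO cultures gain 3.0 units above that baseline, while treated cultures gain 0.3. Comparing 1.3 directly with 4.0 gives a 67.5% reduction in total episomal DNA, but even a complete block of amplification would score only 75% that way.

One alternative is that KU-55933 prevents differentiation, and so suppresses amplification indirectly. To explain your result, it would have to stop most cells from reaching the permissive state. That seems unlikely, since confluence, growth factor withdrawal and calcium drive differentiation strongly through pathways not known to depend much on ATM. An involucrin or keratin 10 blot from parallel cultures would document this. Off-target inhibition is also possible, but 10 µM is a standard cellular concentration at which the compound is reasonably selective over ATR and DNA-PK. An effect at 5 µM and loss of CHK2 phosphorylation would strengthen the attribution.

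I would report about 90% inhibition of amplification at 96 hours with 10 µM KU-55933, calculated as 100 × [1 − (1.3 − 1)/(4.0 − 1)]. State that this refers to the increase above time zero, give the 4.0-fold and 1.3-fold values alongside it, and calculate it within each experiment to obtain the spread. The result supports a requirement for ATM kinase activity for efficient differentiation-dependent HPV31 amplification. It does not show that ATM acts directly on the viral replication machinery, and the small residual rise does not establish an ATM-independent route.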